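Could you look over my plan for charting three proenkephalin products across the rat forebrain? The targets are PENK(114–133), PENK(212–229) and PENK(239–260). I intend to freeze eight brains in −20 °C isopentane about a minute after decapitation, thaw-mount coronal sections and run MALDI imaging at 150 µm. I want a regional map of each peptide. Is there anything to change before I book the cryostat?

All three targets are longer proenkephalin peptides that show no clear gain from heat stabilization in rat brain. That settles the main choice in your preparation.

For many other enkephalins, and for many dynorphins and tachykinins, I would ask you to heat the fresh brain to 95 °C before freezing it. Your preparation leaves those peptides with roughly a half to a sixth of the signal they give in heated tissue, most likely through peptidase cleavage after death. For your three, the extra step would risk slight compression and small voids with little to show for it.

Keep the interval from decapitation to freezing equal for all eight rats, and store the brains at −80 °C. Cut sections at matched anatomical levels, apply matrix uniformly and outline the regions in the same way for every animal. Compare each peptide with itself across regions, since different peptides ionize with different efficiencies. Book the cryostat and freeze the brains in isopentane as you planned.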